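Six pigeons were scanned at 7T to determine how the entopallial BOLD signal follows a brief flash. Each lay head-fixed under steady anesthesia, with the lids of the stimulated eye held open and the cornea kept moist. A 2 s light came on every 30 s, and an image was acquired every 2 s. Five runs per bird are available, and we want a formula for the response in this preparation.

Suppose that trial i yields y_i(t) = a_i·(s∗h)(t) + noise, where s is the light boxcar, h is the impulse response, and a_i describes how effectively the light drives the brain. Averaging shrinks the noise and leaves mean(a)·(s∗h)(t).

In awake, habituated pigeons with nothing to do, a_i should fall whenever they shut their eyes and doze. That is the reason for giving such birds a sip during each light after a night without water. Here, however, the eye is held open and anesthesia is steady. We can treat a_i as constant and absorb it into the amplitude, so ordinary averaging is right.

Locate the entopallium with run one. Detrend its signal in the other runs, convert each trial to percent change from the preceding 2 s, and average. Then fit s∗h by least squares, representing the peak and undershoot as

h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)],

with g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α).

The fitted curve describes the response under this anesthetic, which may differ from the waking response.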